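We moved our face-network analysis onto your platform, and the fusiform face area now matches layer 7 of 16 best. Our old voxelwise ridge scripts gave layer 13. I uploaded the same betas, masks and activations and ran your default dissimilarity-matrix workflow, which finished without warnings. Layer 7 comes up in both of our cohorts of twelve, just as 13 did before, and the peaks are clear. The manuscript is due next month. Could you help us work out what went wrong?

Probably nothing went wrong, because the two methods ask different questions. Ridge reweights features to predict each voxel, whereas a standard dissimilarity analysis takes them as they are. Layer 13 could predict FFA best through a few dimensions while layer 7 better matches its overall geometry. Each can replicate across cohorts while disagreeing with the other, so more participants are unlikely to settle it.

To check, use your ridge models to predict held-out responses from each layer, build dissimilarity matrices from those predictions within each fold, and compare them with the measured ones. If the peak returns to about 13, reweighting explains it. If it stays at 7, check that layer order, pooling and normalization match across pipelines.

For the manuscript, keep your planned analysis as primary, report both with noise ceilings, and label each best layer with its method, since neither is established as correct. Base your main claim on what both support, which may be just that FFA sits deeper than early visual cortex, if you can test that.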